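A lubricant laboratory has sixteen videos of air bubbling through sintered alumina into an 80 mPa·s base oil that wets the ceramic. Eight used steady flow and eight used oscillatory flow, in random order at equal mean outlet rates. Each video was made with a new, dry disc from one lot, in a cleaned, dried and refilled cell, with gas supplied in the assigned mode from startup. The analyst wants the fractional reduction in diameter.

Write the number-mean diameter from a steady video as S(1 − ch) plus error. Here S is the size from a disc that has never been pulsed, h is 1 if earlier oscillation still affects the disc and 0 otherwise, and c is the fractional shrinkage it leaves. Oscillatory videos give O plus error.

If a fraction f of the steady videos have h = 1, their expected mean is S(1 − cf). The apparent reduction is then approximately 1 − O/[S(1 − cf)], which is too low whenever cf is positive.

That happens when one diffuser serves both modes in a viscous, wetting liquid. Limited evidence puts c at roughly a quarter to just under a half, persisting for half an hour or possibly until drying, so steady recordings must then come first.

Here, each steady video used a new disc that received only steady gas. Thus f = 0, and the expression becomes 1 − O/S regardless of c.

The ordinary analysis is correct. Average the eight video means in each group, calculate 1 − O/S, and obtain an interval by resampling videos within groups. Keep all sixteen, since the random order guards against drift as intended.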